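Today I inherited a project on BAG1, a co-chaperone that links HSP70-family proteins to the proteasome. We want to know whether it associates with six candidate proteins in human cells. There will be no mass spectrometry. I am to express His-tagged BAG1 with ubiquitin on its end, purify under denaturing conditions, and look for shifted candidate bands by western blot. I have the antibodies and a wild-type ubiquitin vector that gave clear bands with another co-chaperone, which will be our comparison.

A shifted band appears only if the trapped conjugate survives until I lyse the cells. That holds for antibodies just as it does for a mass spectrometer. Fused ubiquitin offers its lysine 48 as a starting point for degradation chains, which is probably why the wild-type version can abolish HSC70's signal yet spare its near twin HSP70. Good bands from another co-chaperone therefore cannot vouch for BAG1, and its connection to the proteasome makes me more wary. Six blank blots could be six false negatives.

I will substitute arginine at that position and build both co-chaperones as K48R fusions. Each gets a matching control with the last two glycines deleted, and I will include ubiquitin alone. Before probing candidates, I want a tag blot showing a ladder for each active bait and none for its deletion control.

I do not know that BAG1 is vulnerable, since some baits tolerate wild-type ubiquitin and the degradation has only been inferred. Running both variants with and without a short proteasome block might tell me, although that check is unvalidated. I will start with K48R regardless.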